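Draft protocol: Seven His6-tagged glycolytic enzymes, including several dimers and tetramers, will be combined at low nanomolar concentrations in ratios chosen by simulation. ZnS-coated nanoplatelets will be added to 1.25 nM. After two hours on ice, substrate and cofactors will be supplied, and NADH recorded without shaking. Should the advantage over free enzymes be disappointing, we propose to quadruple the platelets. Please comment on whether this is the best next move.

Comments: Both the draft and its fallback let every component compete for the surface simultaneously. Where attachment is rapid and lasting, a structure probably reflects the history of its mixing as well as its ingredients. Here the enzymes lock the platelets together, possibly with successive catalysts badly placed for exchanging intermediates. You could therefore underestimate the cascade, and extra platelets are unlikely to rescue it, since their benefit can peak near your present concentration.

Change the sequence of addition first. Pathway order can beat premixing, with reverse order the slowest. The evidence is narrow and varies between laboratories, so measure the difference yourself.

1. Put buffer and platelets in a tube. Add the first enzyme, mix gently and wait 10 minutes. Repeat for the other six in reaction order.
2. In a second tube, add one seventh of the platelets ahead of each enzyme, spacing all additions by 10 minutes. This can bring a further gain on quantum dots, but is unproven on platelets.
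3. Prepare premixed and particle-free controls with identical enzyme concentrations, and give everything the same final two hours on ice.
4. Assay in triplicate without shaking, and adopt the fastest assembly before varying the amount of platelets.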